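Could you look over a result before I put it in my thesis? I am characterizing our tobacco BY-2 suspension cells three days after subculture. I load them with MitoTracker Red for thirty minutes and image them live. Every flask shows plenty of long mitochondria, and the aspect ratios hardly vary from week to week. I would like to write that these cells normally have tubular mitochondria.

Every flask received MitoTracker Red, so your weekly agreement would survive any distortion it causes. This dye can exaggerate mitochondrial size and elongation in Arabidopsis. Evidence is limited, and tobacco needs its own check.

Establish normal shape in unstained cells stably expressing mitochondrial GFP. Then split independent reporter cultures into stained and mock-stained portions, and segment their GFP images identically. Average the cultures' median lengths for each treatment and calculate percentage bias as 100 × (stained / mock − 1), with a confidence interval across cultures. For now, write only that stained mitochondria were tubular and native ones may be shorter.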